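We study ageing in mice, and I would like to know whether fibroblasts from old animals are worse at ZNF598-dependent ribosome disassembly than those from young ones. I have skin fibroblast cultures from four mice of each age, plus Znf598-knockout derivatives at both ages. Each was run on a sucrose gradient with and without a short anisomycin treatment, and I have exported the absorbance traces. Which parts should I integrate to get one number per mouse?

Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, because ZNF598 loss suppresses the shift from polysomes into both other peaks. Keep the tempting halfmer shoulders separate. They persist in anisomycin-treated human knockouts, so counting them could dilute an age difference. For each region, calculate Δ as treated minus untreated, then subtract the age-matched knockout Δ. Divide by the young animals' mean corrected value, and average the regions that clearly distinguish young cells from their knockouts. This approach comes from one human line, so first confirm the pattern in your mouse controls.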